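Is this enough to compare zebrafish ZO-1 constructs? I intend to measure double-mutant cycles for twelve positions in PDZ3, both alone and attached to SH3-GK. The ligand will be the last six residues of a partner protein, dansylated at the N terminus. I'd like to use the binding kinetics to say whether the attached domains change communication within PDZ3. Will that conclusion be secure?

Your ligand is a clipped tail with a dye where the native chain would continue. That matters for PSD-95 PDZ3 binding dansylated CRIPT. Six residues give largely opposite coupling signs in the isolated and multidomain proteins, whereas fifteen give generally weaker couplings and closer maps. The added residues might be responsible, or moving the dye might be. For zebrafish ZO-1, this is a possibility to test.

Repeat all twelve cycles in both constructs with a natively extended tail, using a substitution measurable at both lengths. Calculate multidomain minus isolated coupling for each peptide, with propagated errors and several replicated cycles. At errors around 0.1 kcal/mol per coupling, gaps below about 0.3 are unconvincing.

Is that sure to settle it? No. The precedent covers one domain, ligand, dye and substitution. A second length can expose ligand dependence, but cannot tell you which map is physiological or guarantee agreement with other partners.

Spend the doubled effort anyway, and claim a neighboring-domain effect for your tested ligands wherever the difference survives extension.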